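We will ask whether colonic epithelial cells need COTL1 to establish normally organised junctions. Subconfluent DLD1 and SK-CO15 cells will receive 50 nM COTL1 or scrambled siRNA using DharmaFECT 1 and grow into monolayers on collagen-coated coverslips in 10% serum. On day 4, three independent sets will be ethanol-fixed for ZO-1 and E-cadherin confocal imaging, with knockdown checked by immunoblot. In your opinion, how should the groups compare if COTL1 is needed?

Let's walk through what touches these cells. DharmaFECT and 50 nM RNA can stress them and slow growth a little, but the scrambled group gets both. Collagen encourages attachment and spreading, while the serum-containing medium supplies growth factors and ample calcium for E-cadherin adhesion. Ethanol extracts lipids and some soluble protein and can shrink cells slightly, but it preserves junctional ZO-1 and E-cadherin well. None of these should create broken junctions in just one group.

The COTL1 siRNA deserves more thought, because it starts acting before the sheet closes. Depleting an actin-binding protein could slow division or spreading, leaving younger contacts that merely look defective. How much delay would we need? These lines double roughly every day or so, and from an ordinary transfection density they need only one or two doublings to cover the surface. Knockdown takes a day or two to develop, by which time much of that growth has happened. They also grow as islands, building junctions within hours of contact, well before full confluence. We would therefore need a severe growth or attachment defect to leave immature contacts throughout the day 4 cultures, and we would see it as gaps or markedly fewer, larger cells in the same images. Comparing confluent fields of similar cell density deals with a modest delay.

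The siRNA could also silence unintended genes. A second sequence or a rescue would secure the attribution of a positive result, but that doesn't alter our prediction.

If COTL1 is needed and the blot confirms depletion, we should see continuous, sharp honeycombs of ZO-1 and E-cadherin in scrambled controls of both lines. Depleted monolayers should show more interrupted or irregular ZO-1 and weaker or more diffuse E-cadherin at cell contacts, possibly with more in the cytoplasm, even where neighbouring cells are fully touching.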